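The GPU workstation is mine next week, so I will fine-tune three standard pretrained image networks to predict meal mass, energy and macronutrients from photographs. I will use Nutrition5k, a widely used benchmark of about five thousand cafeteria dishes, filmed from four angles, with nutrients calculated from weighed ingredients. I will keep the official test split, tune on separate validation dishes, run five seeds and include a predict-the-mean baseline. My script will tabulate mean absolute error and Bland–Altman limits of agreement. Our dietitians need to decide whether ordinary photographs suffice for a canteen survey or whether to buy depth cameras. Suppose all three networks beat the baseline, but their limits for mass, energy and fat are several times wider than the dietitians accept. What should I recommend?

Each error in the table is the difference between a prediction from a video frame and a label calculated from logged ingredient weights. Wide limits argue for depth cameras only if those differences come from missing geometry, which presumes that the labels describe the food shown.

Unlucky training is an unlikely cause, since five seeds would expose it and all three networks beat the baseline. Leakage between related dishes is limited by the official split and would tend to narrow the limits anyway. Uncertain portion height is a credible cause, because misjudged volume carries into mass and then into nutrients.

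However, a wrongly logged weight carries through in the same way, and Nutrition5k contains some implausible ingredient masses. An extra digit on a fatty ingredient corrupts mass, energy and fat together. Agreement among the networks offers no protection, since all are scored against the same labels. The limits are the mean difference plus or minus 1.96 standard deviations, so a few extremes can dominate. For illustration, among 500 dishes with an error standard deviation of 50 g, one label wrong by 4,000 g raises the variance from 2,500 to about 34,500. The limits widen nearly fourfold, while mean absolute error rises by only about 8 g. The baseline suffers too, so the networks still beat it.

The recommendation should be to defer the purchase, because there is a substantial risk that a few faulty records are inflating the limits, although photographs may still fall short without them. First, screen all dishes' ingredient weights against their images, using fixed plausibility rules and no knowledge of the predictions, then rerun and report both original and cleaned results. Second, if the limits remain too wide, compare models with and without depth on the same cleaned dishes from the dataset's overhead depth subset. Cameras are worth buying only if depth brings the limits within what the dietitians accept.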